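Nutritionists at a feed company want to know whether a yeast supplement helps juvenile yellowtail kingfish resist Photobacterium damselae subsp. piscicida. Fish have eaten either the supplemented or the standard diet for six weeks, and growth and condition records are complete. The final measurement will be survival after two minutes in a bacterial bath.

Deaths equal fish exposed, times the fraction infected, times the fraction of those succumbing. Unbroken skin apparently keeps the infected fraction small and erratic, even at 10⁷ CFU/mL, so diets will look alike despite dose adjustments. Entry must therefore be standardized. With approval, give each anesthetized fish a 1–2 mm tail cut before immersion, making mortality dose-dependent. This is thinly documented, so pilot 10⁴–10⁷ CFU/mL alongside uncut fish, targeting 60–80% control mortality. Dietary effects on skin may be missed. Tankmates rarely infect uninjured fish, so house marked diet groups together, adding cut, sterile-bath sentinels.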